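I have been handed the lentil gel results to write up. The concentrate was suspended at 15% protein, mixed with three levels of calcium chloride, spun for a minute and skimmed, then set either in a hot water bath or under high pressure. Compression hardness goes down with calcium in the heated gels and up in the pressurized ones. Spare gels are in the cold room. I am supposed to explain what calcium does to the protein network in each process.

I can't call the heated network weaker from hardness alone. Calcium may have gelled the suspension just enough to hold air through that spin. Heat would merge the bubbles into voids, while pressure would shrink them. I'll slice spare gels from every treatment, photograph the faces, and measure the storage modulus, G′, at small strain, where voids generally matter less than in fracture. If G′ holds while hardness falls and voids grow, I'll suspect defects. If both fall and the faces are solid, I can reasonably propose a weaker network.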